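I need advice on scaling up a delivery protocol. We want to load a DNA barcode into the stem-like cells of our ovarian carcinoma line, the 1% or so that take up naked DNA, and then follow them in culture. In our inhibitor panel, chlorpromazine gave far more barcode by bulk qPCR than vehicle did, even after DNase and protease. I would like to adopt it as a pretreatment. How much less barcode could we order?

Keep your order unchanged for now, because the extra barcode is probably in damaged bystander cells. When so few cells are naturally competent, membrane injury among the rest can inflate bulk readings by around five to thirty times, and stripping does not dependably prevent it. Your intended cells might even be receiving less.

Run a chlorpromazine dilution series in this particular line, because tolerance does not carry over from others. Add fluorescent barcode and an impermeant dye together, strip with protease, and confirm internal label by confocal microscopy. Be suspicious if barcode-positive cells become more common or glow in unrelated channels.

For each dose, calculate kd/f: the brightness of leaky cells relative to competent ones, times the newly leaky fraction, divided by the untreated competent fraction. At equal brightness, 5% leakage would contribute five times your entire control signal while the culture still looked healthy.

Then sort dye-excluding stem-like cells, digest with DNase followed by proteinase K, and repeat the qPCR. Reduce the order only if a gain persists there with negligible leakage. Damage is a likely explanation rather than a proven one, and these checks lack validation, so also confirm that the loaded cells grow.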